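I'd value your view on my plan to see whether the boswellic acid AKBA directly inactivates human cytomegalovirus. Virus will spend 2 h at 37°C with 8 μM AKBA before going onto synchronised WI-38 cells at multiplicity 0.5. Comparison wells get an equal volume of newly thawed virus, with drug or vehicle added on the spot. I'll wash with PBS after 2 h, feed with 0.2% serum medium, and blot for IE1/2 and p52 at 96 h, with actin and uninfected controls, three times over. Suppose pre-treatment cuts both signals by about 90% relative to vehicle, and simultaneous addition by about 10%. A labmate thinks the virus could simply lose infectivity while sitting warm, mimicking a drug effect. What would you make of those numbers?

I notice that only the pre-treated virus sits warm beforehand, so any thermal loss gets credited to AKBA. Using fresh virus as the comparator works for sturdy particles that barely decay during incubation. Cytomegalovirus is enveloped and more fragile, so your labmate's mechanism is real.

Is it large enough, though? Losing 90% in 2 h requires a half-life of about 36 minutes. Stability depends on the medium, but this virus routinely tolerates an hour or two at 37°C during neutralisation and adsorption. My rough expectation in buffered culture medium is a loss of tens of percent, perhaps half. Even losing half would leave an 80% reduction due to the drug.

Could carried-over AKBA be acting on the cells instead? The simultaneous wells receive the same cellular exposure and lose only 10%, so that explains little.

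I would read the numbers as most likely showing that AKBA acts directly on the virions and needs contact time before they meet cells. The 90% probably overstates its effect somewhat, and a 96 h blot is only an indirect measure of infectivity. Before quoting a figure, I would add virus held for 2 h at 37°C with vehicle and normalise to that, expecting most of the reduction to remain.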